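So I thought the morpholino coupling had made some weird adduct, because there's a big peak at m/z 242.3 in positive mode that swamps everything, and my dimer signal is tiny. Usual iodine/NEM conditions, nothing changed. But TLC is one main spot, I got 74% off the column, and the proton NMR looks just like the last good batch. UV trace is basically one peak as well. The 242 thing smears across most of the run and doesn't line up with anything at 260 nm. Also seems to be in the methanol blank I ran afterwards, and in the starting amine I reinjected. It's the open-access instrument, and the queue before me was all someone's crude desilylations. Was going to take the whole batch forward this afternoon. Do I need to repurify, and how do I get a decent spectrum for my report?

No, you don't need to repurify, so take the batch forward this afternoon. The peak at 242.3 is almost certainly tetrabutylammonium, carried over from TBAF in those crude desilylations. It appears in your blank and starting amine and doesn't track the UV, while your TLC and NMR look normal. Being permanently charged, it ionises extremely well and suppresses your dimer signal.

For the report spectrum:

- Tell the instrument manager, because it lingers and will affect everyone. The needle, loop and column need flushing with acidified aqueous organic solvent, and the source may need cleaning.
- Use another instrument or the MS service if you can, which is usually quickest. Make a fresh sample in a new vial, since the needle may have contaminated the old one.
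- If you must use this one, run a blank first and start the scan above m/z 300, provided your ions fall above that. This tidies the spectrum but won't cure the suppression.
- Average the scans across your UV peak and subtract the neighbouring background. Look for the doubly charged ion and sodium adduct too, and try negative mode if your dimer has an acidic NH.

Put aside about half a milligram before starting the next step, so you can get the spectrum whenever a clean instrument is free.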